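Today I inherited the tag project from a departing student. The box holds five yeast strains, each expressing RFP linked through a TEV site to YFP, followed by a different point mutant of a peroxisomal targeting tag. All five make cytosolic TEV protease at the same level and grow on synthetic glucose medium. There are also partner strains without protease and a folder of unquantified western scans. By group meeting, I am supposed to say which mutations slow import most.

My first instinct is to quantify the full-length bands. But peroxisomes take in folded complexes, so protease could hitch along and cut imported reporter, flattening the differences. I can't prove that, but RFP would stay inside regardless, so I'll image it.

I'll mask peroxisomes with YFP, subtract background and get B from mean RFP inside over mean RFP in the cytosol. Brightness needs weighting by peroxisomal volume share, v ≈ 0.0085, giving an imported fraction near Bv/(Bv + 1 − v). The lowest fractions will identify my slowest mutants, and I'll check whether the scans disagree.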